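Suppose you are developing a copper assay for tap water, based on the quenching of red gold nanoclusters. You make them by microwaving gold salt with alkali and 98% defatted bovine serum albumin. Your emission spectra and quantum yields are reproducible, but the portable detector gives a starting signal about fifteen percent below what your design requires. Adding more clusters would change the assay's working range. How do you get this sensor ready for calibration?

Before buying a better detector, restore the albumin's fat. Defatted protein sounds ideal, but bound fatty acids make these clusters emit more efficiently. Immediately after synthesis, add six palmitic acid molecules per albumin, which is 62 µL of a 15 mg/mL ethanol solution per 40 mg of protein. Expect roughly a quarter more light. Support for that figure is narrow, so check against an equally aged portion given only ethanol, then calibrate copper with the final formulation. If you prefer no additive, high-purity albumin that was never defatted offers a smaller gain.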